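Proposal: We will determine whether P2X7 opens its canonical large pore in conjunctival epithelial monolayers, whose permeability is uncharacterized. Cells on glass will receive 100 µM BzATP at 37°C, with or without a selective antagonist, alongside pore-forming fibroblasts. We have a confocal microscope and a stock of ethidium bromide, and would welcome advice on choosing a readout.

Review: BzATP can activate other receptors, but your antagonist wells address that. My concern is that the handiest readout asks less of the cells than your claim does. An easy milestone is reached by partial and complete responses alike. Pancreatic organoids being steered toward enzyme production, for instance, lose their duct markers even on a drug schedule that blunts the later rise in enzyme gene expression.

Ethidium is small, whereas the canonical pore passes cations up to roughly 900 Da, so you could credit these cells with a pore they lack. One corneal line matches fibroblasts in its ethidium-positive fraction while excluding the larger TO-PRO-3, and conjunctival cells might do likewise.

Ethidium alone therefore cannot establish the pore. Run both dyes in parallel wells of both cell types, including vehicle wells. Image every few seconds for at least 20 minutes and compare onset times. Claim the pore only if both dyes show antagonist-sensitive uptake.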